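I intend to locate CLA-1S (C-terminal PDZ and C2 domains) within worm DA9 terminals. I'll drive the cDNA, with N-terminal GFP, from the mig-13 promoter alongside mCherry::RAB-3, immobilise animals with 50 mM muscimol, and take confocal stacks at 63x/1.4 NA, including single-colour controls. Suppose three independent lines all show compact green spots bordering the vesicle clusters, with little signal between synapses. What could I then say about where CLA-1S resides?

I could say that GFP-tagged CLA-1S concentrates at presynaptic sites in DA9, in compact domains beside the synaptic vesicle clusters. This is the pattern expected of an active zone protein.

RAB-3 marks the vesicle pool, which is broader than the release site next to it. A protein riding on vesicles should match the red signal, and a freely diffusing one should fill the axon between synapses. Small spots bordering each cluster fit neither. The single-colour controls exclude bleed-through, and agreement among three lines argues against a peculiarity of one array.

Could GFP be masking a targeting region at the N terminus? For that to mislead me, the fusion would have to lose its normal destination and still collect precisely beside vesicle clusters. Blocked targeting would much more likely give diffuse signal, retention in the cell body or aggregates unrelated to synapses. The PDZ and C2 domains, the likeliest anchors, are also at the opposite end from the tag. Tag placement therefore gives me no good reason to doubt this pattern.

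Confocal resolution, roughly 200 to 250 nm laterally, is enough to distinguish a compact spot from the larger vesicle cluster, though not to assign a position within the dense projection. I would write that CLA-1S expressed in DA9 localizes to discrete presynaptic puncta adjacent to vesicle clusters, consistent with residence at the active zone.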